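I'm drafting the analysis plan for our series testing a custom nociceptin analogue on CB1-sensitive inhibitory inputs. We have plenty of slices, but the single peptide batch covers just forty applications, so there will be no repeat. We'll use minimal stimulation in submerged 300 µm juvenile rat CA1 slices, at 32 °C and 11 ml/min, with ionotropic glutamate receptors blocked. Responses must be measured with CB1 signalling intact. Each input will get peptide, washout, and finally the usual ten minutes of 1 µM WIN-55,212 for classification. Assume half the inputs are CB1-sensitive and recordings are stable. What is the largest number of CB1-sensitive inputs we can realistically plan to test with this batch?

With classification last, forty applications to unselected inputs give about twenty CB1-sensitive ones, with a binomial standard deviation of about three. That limit comes from spending peptide before identity is known. Slices are plentiful, so the question is whether inputs can be identified first while leaving CB1 signalling intact.

Moving WIN-55,212 to the start would not work. It is lipophilic and washes out of slices poorly, even with fast perfusion. An input that remained suppressed could then look unresponsive to the peptide through occlusion. Reversing WIN with an antagonist would violate the requirement for intact signalling.

The WIN test registers reduced release from terminals bearing CB1 receptors, and endogenous cannabinoids produce the same effect reversibly. Assuming whole-cell recordings from pyramidal cells, depolarising to about 0 mV for a few seconds evokes depolarisation-induced suppression of inhibition, or DSI, which recovers within a minute or so. It is robust in juvenile CA1 and does not need ionotropic glutamate receptors. It does require a pipette solution with modest calcium buffering.

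Random failures under minimal stimulation could mimic DSI, but repeated suppression locked to the depolarisation and followed by recovery separates the two. Weak cannabinoid production could make a sensitive input look negative, but discarding it costs only recording time, although the sample will then represent inputs with clear DSI. Rundown could mimic the final WIN response, but recordings are stipulated to be stable. Screening roughly eighty to a hundred inputs should therefore supply forty candidates without using any peptide.

The plan should be to screen with repeated DSI, apply peptide only to clearly positive inputs after full recovery, and retain the final WIN application as confirmation. The realistic maximum is then close to forty CB1-sensitive inputs, with the remaining risk being the loss of a few that fail confirmation.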